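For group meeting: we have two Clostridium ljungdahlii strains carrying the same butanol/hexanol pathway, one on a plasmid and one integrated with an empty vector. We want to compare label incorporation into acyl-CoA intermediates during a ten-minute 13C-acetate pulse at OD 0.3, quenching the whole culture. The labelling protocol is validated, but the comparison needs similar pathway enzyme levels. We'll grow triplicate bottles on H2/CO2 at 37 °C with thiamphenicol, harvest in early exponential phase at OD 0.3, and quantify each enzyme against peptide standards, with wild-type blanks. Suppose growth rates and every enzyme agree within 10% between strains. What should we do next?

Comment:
We might have expected the plasmid strain to make more enzyme, given its extra gene copies, so we should ask whether such close agreement could be an artefact. C. ljungdahlii has its own alcohol and aldehyde dehydrogenases, and shared peptides could blur a difference, but our wild-type blanks would expose that background. We are also quantifying each enzyme against standards in triplicate. Copy number need not translate proportionally into protein, especially in cells as short of energy as these are on H2/CO2, and protein is what we needed to match.

Could the plasmid average hide a mixture of high producers and cells that have lost the construct? That would worry us more in an old or unselected culture. Here we harvest in early exponential phase under thiamphenicol, and the matching growth rates give no hint of a large plasmid-free fraction being held back. Some variation between cells is likely, but we have no sign that it is enough to justify a separate investigation.

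Selection itself deserves a thought, because the usual thiamphenicol resistance enzyme consumes acetyl-CoA, right where our label enters. However, the integrated strain carries an empty vector and sees the same antibiotic, so both strains bear that demand along with the cost of maintaining a plasmid. It gives us little reason to expect a difference in labelling.

That leaves whether the match applies when we pulse. Expression could diverge later, as gas transfer becomes limiting and acetate accumulates, which would matter if we were comparing final alcohol titres. But we measure enzymes at OD 0.3 and label at OD 0.3, and ten minutes is a tiny fraction of a doubling on gas. Enzyme levels will barely move before we quench the whole culture.

We have good grounds to treat the strains as matched for this purpose. Our next step is to run the validated 13C-acetate pulse on both, under the same growth conditions, and compare incorporation into the acyl-CoA intermediates.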